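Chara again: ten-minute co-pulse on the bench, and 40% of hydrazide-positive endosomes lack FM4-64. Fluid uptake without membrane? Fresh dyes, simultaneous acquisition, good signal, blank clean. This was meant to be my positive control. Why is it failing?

The likeliest cause is the short warm pulse. A punctum without detectable FM4-64 still has a membrane. The dyes probably cross the wall at different rates, so vesicles formed while only one is plentiful look single-labelled.

Chill the cells for ten minutes, then load 2 mM hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Cold pauses endocytosis while both diffuse in. Wash ice-cold for ten minutes, check that there are no cytoplasmic puncta yet, and chase for about 40 minutes at room temperature. Nearly all hydrazide-positive endosomes should now carry FM4-64.

The wall explanation is unproven, so run your bench pulse alongside with the same chase, counting overlap in both directions. If the mismatch largely disappears with cold loading, treat it as a probable staining or detection effect and use that protocol as your control.

If it persists, lengthen cold loading until overlap plateaus and check detection before proposing sorting. Compare raw FM intensity at the hydrazide-only spots with the adjacent cytoplasm. A small, consistent excess means your threshold is missing weakly labelled membranes, which happens easily beside bright charasomes or chloroplasts. Then shift one channel by a couple of micrometres to estimate chance overlap.

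For a purely technical control, co-pulse FM1-43 with FM4-64, with single-dye samples to check bleed-through. Two hydrazide colours are less reliable, because they can load at different rates.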